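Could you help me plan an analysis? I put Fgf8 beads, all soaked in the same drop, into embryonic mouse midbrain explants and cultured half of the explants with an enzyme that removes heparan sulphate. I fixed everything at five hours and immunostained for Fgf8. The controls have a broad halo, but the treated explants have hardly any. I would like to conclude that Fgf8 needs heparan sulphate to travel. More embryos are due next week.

First find out whether your treated beads still hold their Fgf8. In tissue stripped of heparan sulphate, a bead can lose about half its signal within hours, so a faint halo may have been strong earlier.

1. Measure a thin band just inside each bead's edge. If it saturates, add one shorter exposure common to both groups.
2. Next week, fix both groups in parallel at one, two and five hours, including blank beads.
3. Measure tissue in 10 µm rings to 200 µm. Subtract blank-bead background from bands and rings, and scale to the earliest controls' mean innermost ring.
4. Compare bead signals by two-way ANOVA on treatment and time, with confidence intervals.
5. Compare profile areas and decay slopes only at times when the beads match, and report any later depletion.

Don't divide by final bead brightness, because the halo also reflects earlier output. If only depleted samples are available, say that source and tissue effects cannot be separated. Evidence on timing is limited, so let your own series set the window.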